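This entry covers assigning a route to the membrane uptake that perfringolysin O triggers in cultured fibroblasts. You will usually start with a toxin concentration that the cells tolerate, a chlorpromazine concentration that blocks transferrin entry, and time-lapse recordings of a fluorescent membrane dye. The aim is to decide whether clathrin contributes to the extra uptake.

Most people would combine those concentrations and read unchanged uptake as clathrin independence. However, the pair may injure cells and conceal inhibition. This is little studied across toxins, so check it directly.

1. Run vehicle, inhibitor, toxin and both, because separate controls miss joint toxicity.
2. Divide propidium iodide-positive cells by total cells during uptake to reveal damage.
3. Repeat with progressively less toxin, because inhibition may reappear.
4. Interpret only doses with measurable stimulation, under about 5% permeabilization and no drug-added damage, since failed inhibition in injured cells cannot identify a route.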